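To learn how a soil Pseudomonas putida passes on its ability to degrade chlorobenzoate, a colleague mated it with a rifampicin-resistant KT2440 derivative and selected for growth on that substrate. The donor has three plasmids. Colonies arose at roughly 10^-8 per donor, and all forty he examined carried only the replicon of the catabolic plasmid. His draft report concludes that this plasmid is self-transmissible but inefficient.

The colonies show only what KT2440 yielded. A helper could have stayed behind, and another recipient might reveal fusions or catabolic genes transposed onto another plasmid. With rare transfer, even recA⁻ E. coli strains can return different products. That evidence is narrow and reports vary, so he should test for the effect in Pseudomonas.

He should cross four independent donor cultures with each of three counterselectable laboratory recipients of different lineages, all able to express the pathway. From each recipient, he should screen 20–30 colonies across crosses for the catabolic marker and every replicon, reporting strains separately. This matters more than further KT2440 colonies. Long reads compared with the donor's will identify rearrangements.

He should then electroporate each product into one plasmid-free host and cross again into a common recipient and the original one. Much faster transfer points to an initial rare rearrangement, whereas none suggests a missing helper.

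Before writing “self-transmissible,” he must also test the original plasmid alone and with intact and transfer-defective versions of the suspected helper, stating detection limits.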